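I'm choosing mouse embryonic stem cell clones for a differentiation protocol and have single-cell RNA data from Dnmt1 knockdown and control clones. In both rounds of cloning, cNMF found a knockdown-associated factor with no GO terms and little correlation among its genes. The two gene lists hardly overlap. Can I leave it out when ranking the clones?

Most people would first filter factors by enrichment and gene overlap, but that could discard an axis of variability, which can recur with different genes. Its cells would differ from one another, without sharing a state.

Permute each gene across cells and refit. Compared with the resulting factors, are your factor's top cells less alike, and does its usage track within-clone dispersion more strongly? Check at matched depth within knockdowns, and seek support from single-cell ATAC entropy. This interpretation is unestablished in stem cells, so require agreement before ranking on it.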